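How often is an apparent change just a different sample? I've been reading about ancient dental plaque, where DNA from an unrecognised sister species gets assigned to a known gum bacterium. The sister lacks certain virulence genes and is better represented in old material, so those genes falsely seem to be recent acquisitions.

Then there are blood-separating strips, whose clean-looking plasma gives up most protein right next to the red cells, for reasons still unknown. Cut there and the donor's values look high. The mechanisms are unrelated, but each time one label covers portions that aren't interchangeable.

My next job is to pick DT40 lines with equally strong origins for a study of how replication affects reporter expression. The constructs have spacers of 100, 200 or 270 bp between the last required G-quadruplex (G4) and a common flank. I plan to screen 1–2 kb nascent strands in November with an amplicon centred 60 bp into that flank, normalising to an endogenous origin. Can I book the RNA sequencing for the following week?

That schedule assumes one assay name means one sampled place, and if the place varies, so will the readings from identical sources. My "flank signal" really covers three positions, 160, 260 and 330 bp from the G4, much as one bacterial name covered two species. The short spacer is the cut beside the red cells. I could pair a weak, short origin with a strong, long one and call them equal.

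Nascent-strand signal can move about twofold over this range, whatever the strand length suggests. With so little evidence behind that number, I can't just divide it out. I'll order pairs centred 230, 130 and 60 bp into the flank, respectively, all 330 bp from the G4. I need time to calibrate them on each line's genomic DNA and profile two independent clones per construct. I'll book sequencing once I have lines that agree at matched distances.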